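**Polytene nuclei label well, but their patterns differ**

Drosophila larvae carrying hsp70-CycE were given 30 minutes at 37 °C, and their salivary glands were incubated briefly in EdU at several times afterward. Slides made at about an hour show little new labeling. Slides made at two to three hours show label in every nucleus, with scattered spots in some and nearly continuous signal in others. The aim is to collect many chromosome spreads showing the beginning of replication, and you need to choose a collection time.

**Likely cause.** The shock is too hot. A pulse at 37 °C induces replication, but nuclei enter S phase late and at different times, probably because they recover unevenly from a heat-induced block on transcription. Changing the collection time cannot fix this, since the first nuclei have moved on before the last begin. At 35 °C, transcription resumes by the end of the pulse, and entry spans roughly 20 minutes.

**Remedy.**

1. Select third instars shortly before pupation. Their glands have largely finished endocycling but can replicate once more. Natural S phases in younger animals obscure the response.
2. Heat them at **35 °C for 30 minutes**, for example in a moist, ventilated tube that keeps them below the waterline of the bath.
3. Return them to room temperature.
4. Dissect 70 minutes after the pulse for the first entrants, or at 90 minutes for labeling of essentially all nuclei.
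5. Incubate the glands in 4 µM EdU in PBS for 7–10 minutes, and fix immediately.

**Confirming the repair.** Sample every ten minutes from 60 to 100 minutes, with unshocked larvae of the same stage as controls. Score the pattern in each nucleus as well as whether it is labeled. New entrants have faint general signal, a few dozen bright sites in puffs and decondensed regions, and dark compact bands. Brighter paired stripes come next. Signal restricted to thick bands and the chromocenter suggests a leftover natural S phase. Adopt the earliest time at which nearly all nuclei look early.

**Cautions.** The temperature advice rests on qualitative evidence, and neither the mechanism nor an exact optimum is established. The times apply to SuUR mutants reared at 18 °C and may shift in your stock. Stop by about three hours, after which induced and natural replication are hard to separate and the induced round appears to stall.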